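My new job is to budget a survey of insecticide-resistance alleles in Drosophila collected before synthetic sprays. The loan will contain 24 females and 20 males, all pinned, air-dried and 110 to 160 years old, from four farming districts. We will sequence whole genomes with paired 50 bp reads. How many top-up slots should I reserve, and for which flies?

A single failure rate would assume that big and small bodies keep equally well. Yet anything preserved by evaporation can spoil until it is dry, and the bigger it is, the longer that may take. My females began at nearly twice the males' weight. If I count them as safe, I could run short of sequencing and overlook alleles in their coverage gaps.

Preservation seems to beat starting mass in these flies, and even a 1 mg male can be ample. I will allow for one third to one half of females being weak, or 8 to 12, plus a precautionary tenth of males, or 2. That makes 10 to 14 slots, mostly for females. Since the cause is conjectural and other labs get mixed results, I will run everything shallowly first, compare the sexes within each collection on insert length, mapped fraction and duplication, and move slots accordingly.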